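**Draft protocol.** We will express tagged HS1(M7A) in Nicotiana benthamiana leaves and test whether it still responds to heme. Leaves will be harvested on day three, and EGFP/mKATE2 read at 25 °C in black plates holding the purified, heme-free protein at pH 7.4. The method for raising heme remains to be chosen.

**Comments.** An added reagent can miss a target that is walled off, much as peroxide spares buried cysteines, probably because the protein's fold excludes it. In leaf discs, hemin without surfactant can leave this sensor unchanged, probably through poor entry. Results vary by lab, so disc users should check against 5-aminolevulinic acid and gabaculine, which raise and lower heme synthesis.

That failure needs tissue between reagent and sensor. Your protein is in solution, where hemin meets it directly, so use an ordinary titration.

1. Prepare fresh hemin and a matched vehicle.
2. Add increasing amounts, from zero into the micromolar range, since this low-affinity variant may need well over one hemin per sensor.
3. Let readings settle, subtract blanks, and look for a falling ratio that levels off.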